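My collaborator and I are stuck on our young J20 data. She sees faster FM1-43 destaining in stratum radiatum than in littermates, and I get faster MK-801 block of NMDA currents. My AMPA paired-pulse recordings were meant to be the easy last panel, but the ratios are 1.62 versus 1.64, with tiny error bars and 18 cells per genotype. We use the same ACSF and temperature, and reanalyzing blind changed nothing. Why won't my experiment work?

Your experiment probably did work. An unchanged paired-pulse ratio doesn't exclude altered release, and I'd give the imaging more weight because it bypasses postsynaptic receptors. One possibility is masking: if the first pulse normally desensitizes AMPA receptors and shrinks the second response, amyloid that desensitizes them beforehand would push the ratio up, hiding the fall from increased release. This is unconfirmed, and labs disagree on whether desensitization normally lowers the ratio.

To check, record pairs at 25 and 50 ms before and at least 10 minutes into 100 µM cyclothiazide, which blocks desensitization, in both genotypes with time-matched vehicle controls. Masking predicts a rise in wild type with little change in J20. If wild type doesn't rise, masking is unsupported. Treat this as supporting evidence, since cyclothiazide can itself affect release.

Paired-pulse ratio also depends on residual calcium, facilitation machinery and vesicle replenishment. FM destaining reflects release over a long train and can speed up through changes in vesicle cycling or more reliable axon firing. MK-801 block also depends on NMDA receptor open probability and glutamate exposure, so altered subunits or spillover can accelerate it. With two assays agreeing, my best bet is a real presynaptic change that the ratio doesn't report, though higher initial release probability remains unproven.

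In separate slices, I'd lower calcium to about 1 mM in both genotypes, replacing it with magnesium, and test intervals of 20, 50, 100 and 200 ms before and after. The ratio should rise clearly in wild type, which shows how sensitive your measurement is, and a hidden genotype difference may emerge. In the same cells, record trains at your collaborator's destaining frequency. If the genotypes diverge only later in the train, that points to vesicle supply or sustained release.

Meanwhile, compare NMDA decay in your existing traces before MK-801. Slower decay in J20 would suggest altered receptors or glutamate clearance. Check that ages and stimulation sites match across the datasets, too. If the paper hinges on release probability, the most direct follow-up is to count successes and failures at single synapses with iGluSnFR or spine calcium imaging, or to use minimal stimulation if you lack the optics.

Keep the panel, and report the difference with its confidence interval, accounting for cells from the same mouse. I wouldn't add more cells under the same conditions.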